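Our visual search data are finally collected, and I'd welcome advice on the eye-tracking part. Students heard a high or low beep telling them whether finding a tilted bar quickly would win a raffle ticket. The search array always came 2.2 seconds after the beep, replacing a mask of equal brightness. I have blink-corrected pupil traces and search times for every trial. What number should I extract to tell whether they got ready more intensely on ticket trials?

Traces like yours come from a slow pupil following effort that seems to be summoned just before it is needed. At array onset, two conditions may be climbing at different speeds while still nearly equal in size. The customary mean relative to a pre-beep baseline can then come up empty.

Extract the rate of climb instead. Locate the final upswing in the grand average, roughly 700 ms ahead of the array, and lock that start before splitting by beep. Include samples through 300 ms after onset, when searching has yet to affect the pupil much. Divide the covariance of pupil size and time in seconds by the variance of time. Get this slope from each student's ticket and no-ticket averages, and compare them with a paired test.

Support for these exact limits is slim, so verify a fairly straight rise and a consistent direction with slightly different limits. Steeper ticket slopes suggest greater preparation, especially alongside faster searches, but could partly reflect arousal. Report mean size as a supporting measure.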